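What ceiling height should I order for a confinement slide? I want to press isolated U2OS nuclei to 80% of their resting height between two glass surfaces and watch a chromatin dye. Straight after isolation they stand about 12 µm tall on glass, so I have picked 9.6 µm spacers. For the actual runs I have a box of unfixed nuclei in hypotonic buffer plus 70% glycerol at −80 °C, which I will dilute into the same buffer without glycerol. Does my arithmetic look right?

Taking 80% of the fresh height is the standard calculation, but it assumes your stored nuclei return to that height in their old buffer. They can stay about a third lower, as well as a quarter narrower. Your ceiling might never touch most of them.

As a first estimate, 12 µm × 0.67 gives a resting height near 8 µm, so the spacers would be about 6.4 µm. For any lateral features, multiply fresh width by 0.74.

I would not buy on those figures alone, because they are not established across cell lines or protocols. Freeze half of a new isolation your usual way and measure 20 or more nuclei per half, on your slide's surface and in the final buffer. Use calibrated z-stacks for height, as a top view misses flattening. Check again after the time a run normally takes, in case the size drifts back. Then choose spacers from the thawed heights and calculate each nucleus's compression from its own starting height. Any samples you compare should share a storage history.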